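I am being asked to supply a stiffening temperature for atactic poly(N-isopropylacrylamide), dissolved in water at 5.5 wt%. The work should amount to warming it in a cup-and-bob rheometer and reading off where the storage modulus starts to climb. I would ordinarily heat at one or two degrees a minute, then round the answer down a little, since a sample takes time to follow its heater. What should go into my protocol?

The detail that matters is one or two degrees a minute. At those rates, this solution's modulus upturn in a cup and bob registers at a lower temperature than it does with slow heating. Rounding down would carry me even farther from the slow value. Since other labs don't all see the same thing, I'll run 0.2 °C/min against my ordinary rate, twice each, always with a fresh portion. Unless they agree within scatter, my protocol will specify 0.2 °C/min, or slower if the onset is still moving, with nothing subtracted.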